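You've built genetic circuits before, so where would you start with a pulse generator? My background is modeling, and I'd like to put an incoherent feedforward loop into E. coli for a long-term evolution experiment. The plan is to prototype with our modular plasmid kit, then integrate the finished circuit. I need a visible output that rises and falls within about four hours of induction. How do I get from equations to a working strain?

I haven't built circuits myself, but I'd start from a classic pulse generator design. LuxR with AHL activates both lambda CI and GFP, and CI then shuts off GFP through a hybrid promoter. Use a fast-maturing GFP with an ssrA degradation tag, since stable GFP only falls by dilution.

Model maturation, degradation and growth explicitly, then measure the activation and repression curves separately. Repressor strength is your main tuning knob: too much prevents the pulse, and too little leaves a plateau. Build about six CI ribosome binding site variants with two GFP tags, the slower ASV and the faster AAV, on a low-copy backbone in your final host.

Induce at an OD600 near 0.05 in supplemented M9 at 37 °C with 1 to 1,000 nM 3-oxo-C6-HSL, reading every five to ten minutes. Aim for a peak near one hour. Include uninduced, nonfluorescent and no-repressor controls, the last to show that the fall isn't just growth slowing.

Integrate several candidates early, at attTn7 or a phage attachment site, because single copy dims the output and shifts the balance. Start with ASV there, since AAV or LVA can work on plasmids yet erase a single-copy signal, probably by degrading the smaller GFP supply before it matures. This may not hold everywhere, so compare both tags with untagged GFP at that site, and check that the signal falls within four hours. If it's too faint, weaken the tag, strengthen GFP translation or use luciferase.

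Before evolving, sequence and freeze the ancestor, and passage a pilot for 100 generations. Avoid repeated parts and minimize burden, since without selection for pulsing you will mostly observe circuit loss.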